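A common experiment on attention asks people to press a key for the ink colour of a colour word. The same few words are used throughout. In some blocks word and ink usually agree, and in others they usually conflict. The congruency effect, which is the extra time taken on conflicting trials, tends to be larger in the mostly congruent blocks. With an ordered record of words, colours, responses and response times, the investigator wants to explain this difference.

The usual analysis adjusts for the preceding trial and credits what remains to sustained control or cumulative learning. However, a word retrieves the response made at its own last appearance, often several trials back, and people are faster when that response is needed again. Previous-trial covariates miss these longer lags.

With k colours and congruent proportion p, such matches have probability p on congruent trials and (1 − p)/(k − 1) on incongruent trials. For three colours, the gap is one half at p = 2/3 and zero at p = 1/3. Retrieval alone then creates an interaction half as large as the matching benefit.

1. Before any exclusions, locate each word's latest earlier occurrence within participant and block, whatever its colour or lag.
2. Set `match` to +0.5 if the response then equals the response required now, and −0.5 otherwise.
3. Code current, previous-trial and last-occurrence congruency as ±0.5 (`cong`, `prev_cong`, `last_cong`).
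4. Remove each word's first appearance per block, and trials with an error at any of those three positions.
5. If block position moderates the interaction and order was counterbalanced, analyse first blocks separately.
6. Fit a multilevel response time model with `cong * block_type`. On identical trials, separately add `cong * prev_cong`, `match` and `cong * last_cong`, which represents retrieved control states. Track the block interaction and its confidence interval.
7. Fit both retrieval accounts together, then drop each and compare fit. They cannot be fully separated, because two congruent occurrences of a word always share a response.

If the interaction vanishes, retrieving the latest episode suffices to explain it, though control may still operate in other designs. Any remainder could reflect control or contingency learning. The evidence is limited and laboratories disagree, so check that your interaction shrinks by roughly the matching benefit times the between-block difference in gaps.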